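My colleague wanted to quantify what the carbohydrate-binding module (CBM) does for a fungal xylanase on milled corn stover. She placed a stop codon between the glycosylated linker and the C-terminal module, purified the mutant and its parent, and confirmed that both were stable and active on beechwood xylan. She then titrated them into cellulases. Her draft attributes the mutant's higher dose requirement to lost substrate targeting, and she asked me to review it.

Make a second truncation that removes the linker as well, using the same host. The current mutant carries a glycosylated tail that may leave it less effective on stover than the catalytic domain alone. This can multiply the apparent value of the CBM several times over, and neither stability nor beechwood xylan activity excludes it.

Place the new stop a few residues downstream of the last catalytic helix, before the Ser/Thr-rich segment. Clipping that helix may weaken the protein and confound the comparison. Check melting temperatures, work well below the lowest, and extend the construct if it proves unstable.

Repeat the titration with all three proteins across at least two orders of magnitude in molar dose. At several matched glucose yields, divide the new truncation's dose by the parent's to obtain the net benefit of CBM plus linker. Divide the original mutant's dose by the new truncation's to obtain the linker effect, and attach uncertainties to both.

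Not every lab finds a penalty, so check before rewriting. A linker ratio near one would support the draft's estimate.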